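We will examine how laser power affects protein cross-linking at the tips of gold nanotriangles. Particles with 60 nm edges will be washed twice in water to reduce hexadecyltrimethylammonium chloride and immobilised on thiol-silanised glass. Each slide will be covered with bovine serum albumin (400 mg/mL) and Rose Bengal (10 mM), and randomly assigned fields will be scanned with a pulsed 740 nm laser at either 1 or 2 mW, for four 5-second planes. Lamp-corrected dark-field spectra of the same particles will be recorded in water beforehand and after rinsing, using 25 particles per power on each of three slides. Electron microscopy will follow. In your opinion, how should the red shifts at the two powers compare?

The 2 mW fields should show the larger average red shift, though probably by less than fourfold.

Doubling the power roughly quadruples two-photon excitation of Rose Bengal, cross-linking more albumin at the tips and raising the local refractive index. The shift grows more slowly than the deposit because the plasmon's sensing field decays rapidly with distance.

Albumin and dye could also adsorb without light, adding perhaps a few nanometres. However, the randomised fields share the same slide, solution and rinse, so this contributes equally at both powers and cannot create a difference between them. Comparing the mean shifts within each slide will isolate the effect of power.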